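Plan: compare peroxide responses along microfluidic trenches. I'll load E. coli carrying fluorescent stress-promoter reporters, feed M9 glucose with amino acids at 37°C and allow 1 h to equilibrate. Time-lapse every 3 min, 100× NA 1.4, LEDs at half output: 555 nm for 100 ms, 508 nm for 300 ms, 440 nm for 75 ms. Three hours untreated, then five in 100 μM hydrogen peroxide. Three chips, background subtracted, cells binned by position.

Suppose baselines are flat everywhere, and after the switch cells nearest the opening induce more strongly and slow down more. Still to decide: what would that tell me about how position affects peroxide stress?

Light dose: three channels total 475 ms every 3 min, so the cells are lit for about 0.26% of the time, over 160 frames. Excitation through a high-NA objective, particularly at 440 nm where flavins absorb, can generate reactive oxygen species. Could that be part of what I am calling peroxide stress?

To explain this pattern, light damage would have to appear at the medium switch and be worst at the open ends. The untreated period already covers 60 rounds of identical imaging over several generations, and appreciable light stress should show there as rising reporter signal or falling elongation rate. The baselines are flat at every position. A trench is also only tens of micrometres long and fits within the illuminated field, so cells along it receive about the same dose. Any slight sensitization by light would be shared across positions and would not create a gradient from the opening. The imaging settings can stay.

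What does vary with position is access to peroxide. It diffuses in from the flow channel and crosses membranes readily, while each cell removes some through AhpCF and catalases. In a narrow trench this consumption can compete with diffusion, so the outer cells face something close to the supplied 100 μM and lower the concentration reaching those behind them. Diffusion alone would even out a trench this short within seconds, so a lasting gradient points to active removal. Stronger induction together with greater slowing is what a higher local dose should produce.

Reading: position strongly shapes the stress a cell experiences. Cells nearest the opening bear the most, and deeper cells are partly protected, most likely by their neighbours' scavenging. I'll plot induction and elongation rate against distance from the opening and number of intervening cells, relative to each bin's baseline, with the three chips as replicates.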